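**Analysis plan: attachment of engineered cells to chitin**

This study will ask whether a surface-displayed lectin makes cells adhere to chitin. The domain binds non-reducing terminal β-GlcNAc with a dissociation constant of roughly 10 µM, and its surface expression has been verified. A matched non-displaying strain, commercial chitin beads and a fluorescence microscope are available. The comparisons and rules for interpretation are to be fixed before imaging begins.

The lectin's ligand is a chain end, and a bead rich in chitin may present very few. Chains are long, each has a single non-reducing terminus, and crystalline packing can hide it. Avidity cannot compensate unless several termini lie within a cell's contact area. A negative result on beads that have only been washed would therefore be ambiguous.

**Design.** Both strains will be tested on both untreated and partially chitinase-digested beads.

**Preparation.** After removing the storage solution and reserving the untreated portion, we will create additional termini with an endo- and exochitinase mixture. A pilot will explore 0.1–1 mg/mL enzyme for 15, 60 and 240 minutes at 25 °C and pH 6, a range that has not been validated. We will adopt the gentlest condition that distinguishes the strains clearly without breaking beads. Thorough washing will remove competing soluble sugars.

**Assay.** Fluorescently stained cells in binding medium, with 10 mM CaCl₂ if the lectin requires calcium, will be mixed 3:1 with beads. Each 200 µL sample will undergo two washes. A wash consists of adding 1 mL medium, inverting, incubating for two minutes, inverting again, settling for ten seconds and withdrawing the supernatant.

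**Outcome.** We will report attached/(attached + free) from about ten comparable fields per condition, describing only cells remaining after washing. Cell-to-cell aggregates will not qualify as attachment. Separate aliquots will receive free GlcNAc to test specificity, or 25 mM EDTA to test whether aggregates depend on calcium.

**Interpretation.** The primary contrast is between strains on digested beads. A clear excess of displaying cells will support lectin-mediated adhesion even if untreated beads are bare. Similar attachment of both strains will suggest nonspecific sticking.

**Limits.** The approach rests on experience with a single lectin and bead supplier. We will not measure accessible ends or extend our conclusions to long incubations or soluble protein.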